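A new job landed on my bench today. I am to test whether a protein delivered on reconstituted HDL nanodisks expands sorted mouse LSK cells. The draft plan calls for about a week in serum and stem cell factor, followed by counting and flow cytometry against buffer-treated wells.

I need matched empty disks too, because they can increase total and absolute LSK counts without detectably stabilizing β-catenin. HDL's suppression of progenitors in mice or under LDL stimulation does not predict its behavior alone in culture. I will match lipids, apoA-I, dose, detergent and feeding, and calculate LSK number as viable count times LSK fraction. Within each experiment, empty over buffer measures the carrier, and loaded over empty measures what the protein adds. Otherwise, I might credit the protein with both. The evidence is limited, so I must measure the carrier's share myself.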